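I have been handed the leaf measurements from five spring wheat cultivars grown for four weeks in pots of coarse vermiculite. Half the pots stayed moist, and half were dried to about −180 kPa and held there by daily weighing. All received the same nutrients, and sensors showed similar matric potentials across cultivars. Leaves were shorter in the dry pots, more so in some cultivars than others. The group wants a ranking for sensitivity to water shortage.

Could drying have done anything here besides withhold water? In soil it could. Even loose loamy sand can harden to about 1 MPa near −200 kPa, enough to stunt wheat by impeding its roots, so a ranking may mostly reflect sensitivity to hardness. But these plants grew in vermiculite, which barely hardens as it dries, so the usual reading stands. I will divide each cultivar's mean dry leaf length by its moist mean, test the cultivar-by-watering interaction on log lengths, and report the lowest ratios as the most sensitive to water shortage at this age.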